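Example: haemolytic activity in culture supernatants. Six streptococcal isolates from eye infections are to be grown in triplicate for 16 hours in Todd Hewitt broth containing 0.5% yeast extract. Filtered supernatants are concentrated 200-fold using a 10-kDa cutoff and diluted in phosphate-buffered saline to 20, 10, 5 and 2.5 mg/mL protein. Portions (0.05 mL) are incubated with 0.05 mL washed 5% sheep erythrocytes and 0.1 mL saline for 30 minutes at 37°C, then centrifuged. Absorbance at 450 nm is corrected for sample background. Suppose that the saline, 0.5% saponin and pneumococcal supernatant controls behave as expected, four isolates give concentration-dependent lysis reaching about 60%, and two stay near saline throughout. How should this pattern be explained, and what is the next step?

The 200-fold concentration step enriches large molecules from the broth along with bacterial secretions, and there is no uninoculated broth control. Could the medium itself be lysing the cells? Salts and small peptides mostly pass through a 10-kDa membrane, so they are not enriched. More decisively, the two inactive isolates were grown in the same broth and processed identically, yet they stay near saline even at the highest protein concentration. Lytic broth would have affected all six, so it does not explain the pattern.

Four isolates therefore release a haemolytic factor that is retained by the membrane, most likely a protein toxin, while two release no detectable activity under these conditions. The dependence on concentration and the expected control results support this reading.

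The next step is to characterise the factor in the four active supernatants. Loss of activity after heating or protease treatment would indicate a protein. Inhibition by cholesterol and enhancement by dithiothreitol would point to a cholesterol-dependent cytolysin such as pneumolysin or streptolysin O, whose gene could then be sought by PCR in all six isolates.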